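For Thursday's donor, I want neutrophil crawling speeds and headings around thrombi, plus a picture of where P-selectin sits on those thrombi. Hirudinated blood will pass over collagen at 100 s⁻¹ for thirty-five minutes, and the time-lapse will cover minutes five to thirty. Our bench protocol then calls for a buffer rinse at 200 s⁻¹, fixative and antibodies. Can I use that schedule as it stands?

The question is whether any of my tracks will be recorded after the blood has gone. Healthy neutrophils in this kind of channel tend to crawl upstream, and washing the blood out at 200 s⁻¹ or stopping the pump slows them and takes that tendency away. That matters when someone clears the channel first and then films the living cells.

My movie ends at minute thirty, and the buffer doesn't arrive until minute thirty-five. Every speed and angle will therefore come from cells in flowing whole blood, and nothing I do afterward can alter those frames. The rinse serves only to prepare the thrombi for fixation and an endpoint stain, which is an ordinary use for it.

There's no reason to spend blood on an extra channel testing whether crawling survives the rinse, since I won't be measuring crawling then. I'll add the tracking dyes to the blood, record the movie, and save the stage positions. Then I'll rinse, fix and stain exactly as scheduled.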